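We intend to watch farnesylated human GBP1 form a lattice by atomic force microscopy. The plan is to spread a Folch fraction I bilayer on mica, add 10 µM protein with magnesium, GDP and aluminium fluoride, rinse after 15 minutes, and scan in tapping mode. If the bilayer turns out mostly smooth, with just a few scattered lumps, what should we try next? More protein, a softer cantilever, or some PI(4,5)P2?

Your instrument sees only the surface, while your protein can also assemble in the liquid above it. Subunits that satisfy their hydrophobic parts by joining each other need never land, and a rinse removes the evidence.

GBP1 does form soluble polymers around its farnesyl groups. You could be washing away most of the product, then blaming the tip or deciding that the lattice needs curvature.

With Folch liposomes, free discs and stacks can predominate. Raising the charge with 10% PI(4,5)P2 or phosphatidylserine doesn't help, whereas brain polar lipid extract or Folch with 25% cholesterol allows binding. There is no proven explanation, and other labs report mixed outcomes. Whether it carries over to a flat bilayer on mica is something you'll have to check.

I would therefore change the lipid first. Before rinsing, save the overlying liquid, dilute it tenfold and negatively stain it, looking for discs about 59 nm wide and short striped stacks. Next, test all three mixtures (plain Folch, Folch with cholesterol and polar extract) as 100 nm liposomes at 0.5 mg/ml, with 10 µM protein. Choose one that gives both fringed vesicles and increased protein-to-lipid FRET on activation, spread that batch on mica, and scan it beside plain Folch with identical settings.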